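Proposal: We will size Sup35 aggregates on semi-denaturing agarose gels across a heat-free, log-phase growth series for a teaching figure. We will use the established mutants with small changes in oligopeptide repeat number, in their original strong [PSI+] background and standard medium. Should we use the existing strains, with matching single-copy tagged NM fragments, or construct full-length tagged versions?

Review: A tracer that joins a living assembly can change it, so I considered whether this one might flatten the comparison. To mislead, it must alter the difference between the alleles concerned. That happens with a deletion just after the repeats, whose slightly larger aggregates become indistinguishable from wild type when tagged NM is present, even at single copy with the matching mutation. Chaperone recruitment may be responsible.

Your alleles, however, are the small repeat-number variants, which behave similarly with and without the fragment in this background and prion variant. New constructs would add work without changing the answer. Use the existing NM strains, load matched amounts of protein, and probe for the tag as usual.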